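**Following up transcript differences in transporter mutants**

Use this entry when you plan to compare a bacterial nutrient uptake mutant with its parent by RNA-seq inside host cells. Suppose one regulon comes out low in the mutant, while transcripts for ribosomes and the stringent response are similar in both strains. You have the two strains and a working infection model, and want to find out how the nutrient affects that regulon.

1. **Induce an unrelated reporter in both strains inside the host at your RNA-seq time point.** Use a fluorescent construct already proven in culture. Uptake mutants can become broadly incapable of induction while ribosomal and stringent-response transcripts give no warning.

2. **Induce separate wells early in infection.** This distinguishes a lost response from one that never worked.

3. **Include vehicle at both times, stain all bacteria and count the positive fraction.** Even wild type may respond in only a minority of cells, so use it as the time-matched standard.

4. **Plate matching wells.** Darkness alone cannot separate dormant cells from dead ones.

5. **Troubleshoot if wild type fails or the mutant is always negative.** Neither pattern can be interpreted as it stands.

6. **Match your claim to the result.** Without this test, report reduced regulon expression and nothing further. When only the mutant loses its early response, record a general defect. When both strains respond late, move on to specific regulators or the local environment.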